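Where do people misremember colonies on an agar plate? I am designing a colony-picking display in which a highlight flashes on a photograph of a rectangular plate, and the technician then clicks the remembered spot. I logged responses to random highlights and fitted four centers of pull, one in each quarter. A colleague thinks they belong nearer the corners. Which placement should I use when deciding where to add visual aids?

Neither placement tests whether there are four. Your fit could be collapsing several nearby attractors, or a long one beside the rim, into one misplaced point. If you cannot collect more data, say that four was imposed and may be too few.

Otherwise, run the task like a game of telephone. Begin with around 500 random highlights. Show each for a second, wait a second, and take the click on a randomly repositioned plate. That click becomes the highlight for someone who has not seen that chain. Repeat around 20 times, continuing until the overall pattern holds steady. This amplifies biases too faint to see in single clicks.

Blur the endpoints with a Gaussian about 0.025 of image size wide for a plain plate, or 0.04 for a busy photograph. Look for stronger and weaker zones toward the rim and corners. I would not assume results from other images transfer, so check that peaks repeat in separate halves of your chains and under different blurs. Also confirm that adjacent errors share a direction, as precise clicking alone can create clusters.

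Any count depends on blur and viewing time, so repeat this at your display's real flash duration.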